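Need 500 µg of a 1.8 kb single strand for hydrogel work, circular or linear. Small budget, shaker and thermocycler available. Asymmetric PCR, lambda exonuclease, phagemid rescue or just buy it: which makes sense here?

I'd use phagemid rescue, provided your hydrogel tolerates extra sequence. It scales cheaply, but your 1.8 kb will sit in a circle of about 4.8 kb.

Clone into pBluescript II, oriented for the strand you want, and grow in XL1-Blue in 2xYT with ampicillin. At OD600 0.5, add M13KO7 at about 10 phage per cell, then kanamycin to 50 µg/mL an hour later. Shake overnight at 37 °C, clear the cells, precipitate with 4% PEG 8000 and 0.5 M NaCl, then phenol extract and ethanol precipitate. You will need a centrifuge that takes bottles.

Budget on 0.5 to 1 mg per litre, and run a 50 mL pilot first. If the 500 µg must be insert alone, you need about 1.3 mg of circles. Scale up by infecting several flasks at their final volume, since yield can track the number of cells initially infected. Expanding a small infected culture works in some labs but can give almost nothing, so test it in the pilot if you want to save helper.

The alternatives rank as follows.

1. Asymmetric PCR is best if backbone is unacceptable. Start with 1 µM and 20 nM primers for 35 cycles. At roughly 1 to 2 µg per 50 µL once optimised, expect three to six plates, plus purification losses.
2. Lambda exonuclease, with the unwanted strand 5′ phosphorylated, is more predictable but needs over 1 mg of PCR product and plenty of enzyme.
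3. Buying custom ssDNA at this scale is likely to cost thousands.

If you only need repeats of the sequence, consider phi29 rolling circle amplification, whose long products can form gels themselves.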